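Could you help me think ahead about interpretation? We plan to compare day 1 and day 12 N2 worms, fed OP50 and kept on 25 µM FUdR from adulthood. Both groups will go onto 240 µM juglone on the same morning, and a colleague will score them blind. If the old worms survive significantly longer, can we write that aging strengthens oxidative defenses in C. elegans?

That sentence describes a whole trajectory, while the experiment samples only its ends. Two points give the net change and conceal any turn between them, so a steep rise followed by a partial fall looks exactly like steady improvement. With eleven days between your groups, you could credit aging with a gain made in the first two, and miss that resistance has been dropping ever since.

This can happen on acute juglone: day 1 can be the most sensitive age, day 3 the most resistant and day 12 intermediate. Survival also depends on the dose absorbed, and the youngest adults might take up more, although that is untested. Don't assume an artifact either, since resistance to severe peroxide can climb until about day 10, and that rise persists when feeding is impaired.

Because laboratories get differing early trends, establish your own before treating day 1 as the young standard. Add days 3, 5 and 8, expose all ages to the same fresh plates, and score hourly, using at least three biological replicates of twenty worms each. Run heat and 2–4 mM paraquat alongside, scoring the paraquat daily. Repeat any surprising ranking, call it assay-specific if only juglone shows it, and describe decline from whichever age survives best.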